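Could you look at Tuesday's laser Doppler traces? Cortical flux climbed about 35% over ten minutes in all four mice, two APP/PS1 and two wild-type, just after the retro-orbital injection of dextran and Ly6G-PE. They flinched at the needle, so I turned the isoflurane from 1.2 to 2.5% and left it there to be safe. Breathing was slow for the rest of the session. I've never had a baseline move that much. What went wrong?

It was almost certainly the isoflurane. Going by your description, 2.5% would dilate cerebral vessels directly and raise CO2 by slowing breathing, easily adding 35%. Ly6G antibody can improve flow in APP/PS1 mice, but wouldn't explain the same rise in wild-types.

Don't use Tuesday's post-injection data for baselines or genotype comparisons. Next time, put proparacaine on the eye or use a tail vein catheter. If you need to deepen anaesthesia, do it briefly, return to 1.2%, and wait 15 to 20 minutes for stable flux and breathing.

To confirm, repeat the isoflurane step in one mouse without injecting. Flux should climb, then recover when you turn it down. Record your real baselines before giving Ly6G, so any antibody effect stays separate.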